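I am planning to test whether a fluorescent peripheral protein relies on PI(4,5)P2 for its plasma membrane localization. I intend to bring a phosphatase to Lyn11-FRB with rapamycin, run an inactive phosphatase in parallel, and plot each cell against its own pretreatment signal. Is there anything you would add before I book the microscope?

Add wells without Lyn11-FRB. This anchor can itself reduce membrane localization, though nobody knows how commonly. Both your groups would be affected, and your plots would relabel the diminished signal as 100%. Before adding drug, compare raw 100 × M/(M + C), from mean membrane and cytosolic intensities, in equally expressing cells with and without anchor. Free EGFP marks complete release. Should rapamycin do little, express constitutively active 5-phosphatase IV without the anchor for roughly 14 hours, alongside inactive-enzyme and protein-only wells. Loss with active enzyme alone supports a direct or indirect lipid requirement.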